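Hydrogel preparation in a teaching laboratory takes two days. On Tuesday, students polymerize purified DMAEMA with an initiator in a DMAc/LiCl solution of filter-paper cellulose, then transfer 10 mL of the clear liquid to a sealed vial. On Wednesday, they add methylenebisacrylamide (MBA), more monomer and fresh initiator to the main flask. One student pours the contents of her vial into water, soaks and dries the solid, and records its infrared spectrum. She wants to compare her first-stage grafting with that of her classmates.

**Question 1. When does pouring such a reaction straight into water give a false impression of grafting?**

It does so when monomer and a divinyl crosslinker have polymerized together into microgel. The cellulose closes around these insoluble particles, and their ester absorption can swamp that of the grafts. Such mixtures need fivefold dilution with DMAc/LiCl, centrifugation and filtration beforehand.

**Question 2. Did her sample need that treatment?**

It did not. She filled the vial on Tuesday, and MBA entered only the main flask, a day later. Her sample never met the crosslinker, so its free PDMAEMA is soluble and ordinary washing is appropriate. About five days in water, changed every other day, followed by vacuum-drying to a steady mass, is a suitable routine.

**Question 3. What should she report?**

She should take the spectrum she already has and calculate I(1724 cm⁻¹)/I(897 cm⁻¹), the polymer ester band relative to the cellulose band. This allows comparison with identically treated class samples. It is neither a mass percentage nor proof of bonding, as some unattached chains may stay entangled.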